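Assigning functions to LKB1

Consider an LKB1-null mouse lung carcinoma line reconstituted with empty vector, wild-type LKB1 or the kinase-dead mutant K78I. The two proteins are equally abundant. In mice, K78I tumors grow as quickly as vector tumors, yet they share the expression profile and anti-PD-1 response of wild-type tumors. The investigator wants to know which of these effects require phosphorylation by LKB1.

Despite its label, K78I reportedly retains roughly 10% activity, so its rescue cannot establish scaffolding. The pattern suggests that transcription and treatment response need little catalysis, whereas growth suppression needs more.

Add the inactive allele D194A at matched abundance, verify its inactivity with a sensitive phospho-SIK blot, and confirm normal localization and partner binding. Rescue by K78I alone points to a low activity requirement, while rescue by both supports kinase independence. Expect D194A to resemble the knockout transcriptionally. The evidence for anti-PD-1 response is less direct, so test that separately.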